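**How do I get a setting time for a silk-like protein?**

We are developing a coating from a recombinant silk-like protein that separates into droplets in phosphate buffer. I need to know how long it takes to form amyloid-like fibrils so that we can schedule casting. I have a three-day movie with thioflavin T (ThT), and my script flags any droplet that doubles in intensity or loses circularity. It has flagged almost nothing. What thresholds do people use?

I would drop both requirements. ThT lights up newly formed droplets, probably because they are viscous, and a sample can go on to make fibrils without its droplets visibly brightening or deforming. Your script could miss the whole transition.

Put fresh mixture with 10–20 µM ThT in a plate reader and measure whole wells every 15 minutes (excitation 440 nm, emission 485 nm). Seal the plate, hold temperature and shaking constant, and subtract dye in buffer. Once a clear rise has levelled off, average the starting and plateau signals and find when the curve crosses that value. Use this half-time, from several protein preparations, as your clock. It marks half the signal change, which may differ from half the protein converting.

Then confirm by negative-stain electron microscopy that aged material contains unbranched fibrils that were absent at the start. Adding preformed fibrils should also bring the half-time forward.

How commonly droplets keep their brightness is not well established, so overlay your movie's intensities on the bulk curve before trusting them for timing.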